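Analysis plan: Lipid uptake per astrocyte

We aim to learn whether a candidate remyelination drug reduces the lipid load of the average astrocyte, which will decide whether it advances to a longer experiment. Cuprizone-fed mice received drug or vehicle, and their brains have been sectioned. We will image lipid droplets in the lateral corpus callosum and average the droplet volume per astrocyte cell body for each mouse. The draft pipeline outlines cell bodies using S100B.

The average depends on which astrocytes enter it, so cell identification will be settled first. Although S100B marks almost all GFAP-positive cells in the demyelinating midline, roughly a third can go unlabeled laterally. If the omitted cells carry different lipid loads, a drug that merely alters S100B expression could appear effective.

Support for that fraction is sparse, so we will measure coverage in both arms. Spare sections will receive GFAP, S100B, SOX10 and DAPI. At matched lateral positions, we will divide the SOX10-negative cells positive for each marker by the SOX10-negative cells positive for either. These fractions are upper limits because astrocytes negative for both remain unseen. The marker with high, comparable coverage in both arms will define our cells, even if the pipeline needs rewriting.

We expect to use GFAP. Cells will then be identified from shells around three-dimensional nuclei, requiring signal continuous with a soma or emerging processes, and checked manually under blinding in each arm. Lipid load will be reported per marker-positive astrocyte. Advancement will require confirmation with locally validated ALDH1L1.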